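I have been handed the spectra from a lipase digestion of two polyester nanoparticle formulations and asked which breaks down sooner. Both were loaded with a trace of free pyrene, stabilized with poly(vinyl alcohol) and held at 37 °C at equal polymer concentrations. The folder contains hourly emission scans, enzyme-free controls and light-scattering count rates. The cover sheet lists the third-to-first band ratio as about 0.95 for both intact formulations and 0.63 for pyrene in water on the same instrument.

First I compare the intact ratio with the water reference, because that tells me what release should look like. At 0.95 against 0.63, the probe starts somewhere distinctly less polar than water, and leaving the particles should lower the ratio.

I would be more wary with pyrenylmethyl end groups on poly(ester amide)s. Those can start near 0.61, rise as the chains are cut and then partly fall back, so they are ranked by time to the peak. That concern comes from a label whose starting environment is already water-like. My probe is unattached and starts far above water, so the ordinary interpretation applies.

I will divide the third band's height by the first band's in each scan and plot the result against time, alongside the controls. Since both formulations share a baseline, I can compare when each crosses about 0.79, halfway to the water value. The earlier crossing means faster loss of the hydrophobic environment. I will check that the count rates agree, and report those times without calling them half-lives for polymer mass.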